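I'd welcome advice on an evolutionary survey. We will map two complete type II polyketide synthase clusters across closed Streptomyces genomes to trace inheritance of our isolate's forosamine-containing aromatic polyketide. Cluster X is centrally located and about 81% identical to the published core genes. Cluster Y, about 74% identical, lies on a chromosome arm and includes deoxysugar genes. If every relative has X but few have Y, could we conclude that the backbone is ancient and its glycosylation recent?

That history depends on a function assigned through moderate similarity in shared machinery. When the same enzymes serve many different products, their closeness probably measures common descent more than common output. You are treating X as the backbone maker because of its score, and Y as an accessory, although Y has a synthase of its own. If X makes something else, its wide distribution would make your backbone seem much older and commoner than it is. The pattern alone would show only that X is more widespread.

A producing cluster can come second on every core comparison, even when its rival also has a database hit to a structurally related compound. Other groups' findings are mixed, so establish what holds in your isolate.

Use the spinosyn proteins SpnO, SpnN, SpnQ, SpnR and SpnS as tblastn queries. If Y contains complete counterparts and a glycosyltransferase, take Y as the provisional source of the entire molecule. Propose cooperation only if a necessary function is absent or an experiment requires it. Then inactivate Y's ketosynthase, leaving its sugar genes working. If the product disappears and complementation rescues it, base the compound's history on the distribution of Y.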